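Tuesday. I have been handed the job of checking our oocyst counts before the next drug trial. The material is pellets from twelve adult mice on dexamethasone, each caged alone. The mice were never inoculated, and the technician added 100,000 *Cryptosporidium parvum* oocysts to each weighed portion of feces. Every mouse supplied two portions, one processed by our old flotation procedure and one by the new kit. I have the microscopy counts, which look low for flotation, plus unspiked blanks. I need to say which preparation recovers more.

Low counts from individually caged mice make me pause. When immunosuppressed adults are infected and then kept alone, they can shed far less than animals living in fours. If these oocysts had come from an infection, I would want to examine the housing before trusting the controls.

But these oocysts came out of a pipette. There was no infection for isolation to weaken, and every portion started with a known number. This is an ordinary paired recovery comparison, and I have no reason to ask for different housing or fresh animals.

First, I will check that the stock was counted in replicate and mixed between additions, since its concentration sets every recovery figure. I will also confirm that the blanks are negative.

Second, I will convert each slide count to total oocysts recovered. That is the count multiplied by any dilution factor and by the final suspension volume, divided by the volume examined.

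Third, I will calculate percent recovery as 100 × recovered/100,000. Any zeros stay in, because a failed recovery is part of a procedure's performance.

Fourth, I will subtract flotation recovery from kit recovery for each mouse. That gives twelve differences and allows for some feces being harder to process than others. Repeat slides get averaged within their portion.

Fifth, I will plot the differences. If they look reasonably symmetric, without extreme values, I will run a paired t test. The 95% interval is the mean difference ± 2.20 × s/√12, where s is the standard deviation of the differences. Otherwise I will use a sign test.

Finally, I will report each preparation's recovery and spread, noting that we tested only one spike level. If flotation is consistently lower, I can take that at face value: it delivers fewer countable oocysts from this material.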